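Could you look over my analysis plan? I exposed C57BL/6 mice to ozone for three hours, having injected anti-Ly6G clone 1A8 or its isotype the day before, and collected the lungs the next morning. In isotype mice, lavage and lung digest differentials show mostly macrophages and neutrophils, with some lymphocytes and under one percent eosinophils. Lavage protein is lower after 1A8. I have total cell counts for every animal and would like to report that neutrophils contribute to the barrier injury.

Ly6G can appear on eosinophils as well as neutrophils, so 1A8 may reduce both in eosinophil-rich lungs, such as those responding to an allergen. When that happens, you need a separate eosinophil depletion to interpret the outcome. Your exposed isotype mice have hardly any eosinophils in either airways or tissue, so their loss is not a plausible explanation. The standard analysis will do.

First, convert the differentials to absolute neutrophil numbers using each animal's total count. Stay with morphology, or a flow panel that does not depend on Ly6G, since bound 1A8 can make surviving cells look negative.

Next, express the percentage removed as 100 × (1 − mean count with 1A8 / mean count with isotype). Give this for both lavage and tissue.

Finally, compare lavage protein with the mouse as the experimental unit, reporting the difference and its confidence interval. If depletion was substantial and the difference is convincing, write that your findings support a neutrophil contribution to ozone-induced barrier injury. You do not need another antibody group.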